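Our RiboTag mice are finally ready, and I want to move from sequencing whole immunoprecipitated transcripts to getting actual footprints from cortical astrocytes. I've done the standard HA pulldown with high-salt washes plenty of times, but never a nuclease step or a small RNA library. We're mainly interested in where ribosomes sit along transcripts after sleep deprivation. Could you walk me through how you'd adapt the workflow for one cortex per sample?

I'd digest the lysate first, then pull down the HA-tagged monosomes.

- Snap-freeze cortices at matched circadian times. Dounce each in 1 mL of 20 mM Tris pH 7.4, 150 mM NaCl, 5 mM MgCl2, 1% NP-40, 1 mM DTT and 100 µg/mL cycloheximide. Omit heparin, which inhibits RNase I.
- Clear, save 10% for RNA-seq, and digest for 45 minutes at room temperature. Titrate on spare cortex around 0.5 U of Epicentre-definition RNase I per µg RNA.
- Chill, add SUPERase-In, and capture for four hours. Use high salt only in the washes.
- Extract with TRIzol, gel-purify 26–34 nt, repair ends with T4 PNK, and use a low-input small RNA kit with UMIs.

Sequence a shallow pilot for periodicity and astrocyte enrichment, including a Cre-negative control. If yield is poor, pool two cortices.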